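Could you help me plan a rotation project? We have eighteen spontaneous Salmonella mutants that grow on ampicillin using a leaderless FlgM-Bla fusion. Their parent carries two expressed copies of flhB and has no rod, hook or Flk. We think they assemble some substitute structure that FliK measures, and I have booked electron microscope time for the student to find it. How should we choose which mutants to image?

Delete fliP in all eighteen and retest resistance before imaging anything. Duplicating flhB hides the commonest mutants, so perhaps half may instead be secY (prl) mutants, which send the intact fusion through Sec. That estimate is tentative. Sequence secY wherever resistance survives the deletion.

For isolates that become sensitive, sequence fliQ, fliP and fliR from the original stocks. A partly impaired pore lets FliK flip the switch with nothing to measure, probably by delaying its passage. Even FliK-dependent mutants may therefore have no new structure to see. Save the microscope for flagellar isolates that remain unexplained.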